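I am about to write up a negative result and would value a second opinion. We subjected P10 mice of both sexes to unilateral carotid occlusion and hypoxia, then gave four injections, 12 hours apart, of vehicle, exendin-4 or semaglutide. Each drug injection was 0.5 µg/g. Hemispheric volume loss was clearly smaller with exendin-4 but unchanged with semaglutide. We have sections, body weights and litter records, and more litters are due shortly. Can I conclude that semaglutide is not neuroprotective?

Measure blood glucose in injured pups from your next litters before concluding anything. Test all three groups just before the first injection, then half an hour, two hours and a day afterwards. A schedule that suits exendin-4 can leave semaglutide-treated pups hypoglycaemic for many hours, aggravating the lesion enough to hide a benefit. Because semaglutide is long-acting, your repeat injections also accumulate. Histology cannot distinguish this from an inactive drug.

Meanwhile, search the litter records for deaths and report them by treatment beside the survivors' volumes.

Should glucose fall, begin oral supplementation at 2 mg/g and let repeat readings guide further feeds. Move to one semaglutide injection, exploring 0.1–0.5 µg/g, with 0.25 µg/g a sensible first choice. Then set vehicle, your original regimen and the reduced dose side by side, with and without glucose, using clear humane endpoints. Check for cooling once pups are back with their mother.

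The causal link is not firmly established, but protection reappearing on your original regimen with glucose, against vehicle with glucose, would support it. Normal readings would point you towards exposure, timing or power.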